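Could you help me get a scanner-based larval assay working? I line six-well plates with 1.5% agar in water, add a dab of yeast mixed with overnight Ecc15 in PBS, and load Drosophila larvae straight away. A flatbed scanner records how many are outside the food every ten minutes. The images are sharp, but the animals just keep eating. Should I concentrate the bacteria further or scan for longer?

Raising the dose or extending the run is the usual response, but both leave the bacteria on a base without nutrients. There, stationary-phase Ecc15 fails to drive larvae off, probably because yeast paste alone cannot restart the metabolism that produces the aversive cues.

Fill half your wells with LB agar and keep water agar in the rest. Dispense the same mixture onto both, include clean-yeast wells, and allow 30 minutes at room temperature before loading larvae. Scan for at least 2.5 hours, keeping them dark between scans. Expect most larvae to leave only the contaminated patches on LB.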